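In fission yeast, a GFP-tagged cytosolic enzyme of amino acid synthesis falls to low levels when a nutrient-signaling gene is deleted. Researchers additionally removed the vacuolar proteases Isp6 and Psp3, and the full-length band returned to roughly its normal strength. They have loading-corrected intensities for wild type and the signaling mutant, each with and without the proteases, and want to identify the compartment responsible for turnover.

Let S be the synthesis rate, g the growth dilution constant, v the rate constant for vacuolar delivery and k that for destruction elsewhere. The steady cytoplasmic pool is C = S / (g + v + k). If delivered fusion is digested with rate constant d, the intact vacuolar pool is V = vC / (g + d). The full-length band measures C + V.

Removing proteases lowers d, which raises V. However, if it also changes nutrient signaling and lowers k, then C rises, even when v is zero. This signaling link is hypothetical, but the sum cannot distinguish the two explanations. Three measurements follow.

To separate C from V, image every strain with a vacuolar dye and measure each compartment.

To establish delivery, examine the protease-competent mutant for luminal fluorescence and protease-resistant GFP near 27 kDa. The fraction free GFP / (free GFP + intact fusion) should increase in that mutant and decrease without the proteases.

To probe the signal behind k, compare migration before and after phosphatase treatment. Less phosphorylation in rescued cells points upstream.

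Assign turnover to the vacuole if V rises and GFP release needs the proteases. If only C rises, the compartment remains unknown.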